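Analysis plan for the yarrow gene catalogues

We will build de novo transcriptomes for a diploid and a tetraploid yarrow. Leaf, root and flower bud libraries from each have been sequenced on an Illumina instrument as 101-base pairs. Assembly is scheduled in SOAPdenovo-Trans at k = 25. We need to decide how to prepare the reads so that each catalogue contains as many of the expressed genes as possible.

The choice of SOAPdenovo-Trans at k = 25 governs read preparation. Customary light trimming gives Trinity and Trans-ABySS a small gain in completeness, but here it could cut BUSCO recovery roughly in half.

We will therefore process raw reads with Rcorrector and then Trimmomatic, using adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30. A read loss approaching one quarter will not justify relaxing these thresholds. Uncorrected reads will be archived for variant analysis, since correction may erase differences between the tetraploid's gene copies.

Support for Q15 comes from limited material and does not establish an optimum. For each plant, we will also assemble a lightly trimmed version of the same libraries. BUSCO recovery, the share of transcripts with complete open reading frames and the mapping rate will decide between regimes. Low values on all three, especially with elevated GC content, will prompt an adapter check and stricter trimming.

The strictly filtered reads will also be assembled at k = 21, with multiple k-mers, and in Trinity. Those SOAPdenovo-Trans settings can reach or exceed Trinity's completeness. We will adopt the most complete result, first checking any multiple k-mer assembly for reduced contiguity and accuracy.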